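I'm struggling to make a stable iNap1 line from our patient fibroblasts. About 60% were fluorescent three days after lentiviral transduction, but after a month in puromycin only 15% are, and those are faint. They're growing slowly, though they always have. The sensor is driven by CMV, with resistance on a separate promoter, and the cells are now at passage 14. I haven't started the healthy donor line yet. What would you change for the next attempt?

I'd switch to EF1α driving iNap1-IRES-puro as one transcript. The likeliest problem is CMV silencing, and your separate resistance promoter lets dark cells survive selection. Bright cells may also be outgrown if high expression burdens them, and approaching senescence would make either problem worse.

To check, give a spare well 2 mM sodium butyrate for 24 to 48 hours. Returning fluorescence supports silencing. Also confirm that your puromycin kills untransduced cells, and stain for senescence-associated β-galactosidase if the cells look large and flat.

Restart from your earliest vial, with the healthy donor alongside at a similar passage. Aim for 30 to 50% transduction with 4 to 8 µg/ml polybrene. After 72 hours, select for about five days at the lowest fully lethal puromycin dose, usually 0.5 to 2 µg/ml. Keep a pool, since cloning uses up their lifespan, freeze early and check fluorescence weekly. If only the patient line fades, suspect a disease-related sensitivity and try the weaker PGK promoter. Make iNapc lines at the same time for pH correction.

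You may not need a stable line at all, though. With 60% positive, you could transduce fresh cells with your existing virus for each experiment and image three to seven days later.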